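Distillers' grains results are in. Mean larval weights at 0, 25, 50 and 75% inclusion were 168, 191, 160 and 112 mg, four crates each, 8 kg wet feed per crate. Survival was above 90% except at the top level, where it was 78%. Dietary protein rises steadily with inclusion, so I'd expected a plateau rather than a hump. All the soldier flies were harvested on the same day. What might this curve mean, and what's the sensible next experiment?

My best bet is that 25% relieves a protein shortage, while higher levels displace digestible carbohydrate with fibre. Surplus protein also releases ammonia, which, along with acidity or poor texture, could explain the deaths. Grain-rich crates may also have overheated early, which harvest temperatures wouldn't reveal. Equal wet rations may hide unequal dry matter, and a single harvest confounds slower growth with smaller final size.

1. Check each diet's dry matter and pH first, and whether 191 versus 168 mg exceeds the variation between crates.
2. Run 0, 15, 25, 35, 50 and 75%, with at least four crates each, matching moisture and dry feed per larva.
3. Add two 75% treatments, one with starch and one with pH matched to the control, to see which restores growth.
4. Track core temperature daily from setup, since diets heat on different schedules, and weight and ammonia every two days. Harvest each crate at first prepupae, and compare dry yield.
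5. If temperatures diverge, repeat with and without cooling. A shrinking weight gap implicates heat.

For now, use about 25%.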